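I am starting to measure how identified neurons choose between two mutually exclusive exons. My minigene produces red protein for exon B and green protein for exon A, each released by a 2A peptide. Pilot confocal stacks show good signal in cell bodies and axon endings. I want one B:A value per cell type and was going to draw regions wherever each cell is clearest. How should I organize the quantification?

Give each cell type two values, one somatic and one terminal, and compare types only at matching sites. Released fluorophores need not have a uniform ratio. Expect the same exon to lead in both places, but by more in terminals, so choosing the clearest region could manufacture cell-type differences. That expectation comes from one gene in fly motor neurons, so use two-sided tests.

1. Make the reciprocal construct, with B green. EGFP and mRFP1 both allow the necessary out-of-frame readthrough.
2. Image both sites with both constructs at constant settings, skipping aggregates.
3. At each site, multiply red/green from the B-red construct by green/red from the B-green construct. The square root is the molar B:A reporter ratio, because detection efficiency cancels.
4. For each animal, take log2 of terminal B/A divided by somatic B/A. Matching signs between constructs implicate the exon, and opposite signs implicate color.
5. Vary background subtraction and label fewer cells to catch errors shared by both constructs.

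Check endogenous RNA before presenting these values as native isoform proportions.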